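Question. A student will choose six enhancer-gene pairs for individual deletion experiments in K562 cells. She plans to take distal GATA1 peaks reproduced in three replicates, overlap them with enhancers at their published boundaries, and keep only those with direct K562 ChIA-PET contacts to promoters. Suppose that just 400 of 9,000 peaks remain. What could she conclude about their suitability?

Model answer. Spurious peak calls are unlikely to matter, given agreement across three replicates.

Her filter does discard most observations for want of a recorded link. That is damaging when a result depends on signal summed across the whole collection. In gene set enrichment it lowers sensitivity, which is why unlinked distal peaks should there go to their nearest gene.

She, however, needs only six pairs, each of which must be right. An omitted pair costs little, whereas a false one wastes an experiment, so strict, cell-matched evidence is appropriate. She can conclude that she has 400 well-supported candidate peaks, without inferring that the others lack targets. She should keep the filter, choose six pairs, delete each enhancer and measure its partner's expression.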